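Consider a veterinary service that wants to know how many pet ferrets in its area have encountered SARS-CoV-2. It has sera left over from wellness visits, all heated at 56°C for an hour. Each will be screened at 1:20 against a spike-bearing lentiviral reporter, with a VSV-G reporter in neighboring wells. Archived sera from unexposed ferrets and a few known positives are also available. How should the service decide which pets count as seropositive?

The customary rule counts a sample as positive when it blocks spike and spares VSV-G, but that rule can discard true positives here. Ferret serum can neutralize VSV-G nonspecifically, without the animal ever meeting VSV. Neither heating nor receptor-destroying enzyme can be relied on to prevent this.

So, for ferrets, begin with a different control envelope: RdPro, derived from the feline endogenous retrovirus RD114. With mice, either would do. With other species, you would try both.

Before screening, titrate your known positives and negatives against both controls, including 1:20, using the survey's cells, backbone and serum treatment. For each reporter, subtract background from the serum and no-serum signals, divide the first by the second, and multiply by 100. You want values near 100%, within the scatter of no-serum replicates, with no trend across dilutions. Only then write your rule for positives.

Please don't skip that pilot. The evidence is thin, and it doesn't tell us how common or strong the inhibition is. RdPro must earn its place in your samples too.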